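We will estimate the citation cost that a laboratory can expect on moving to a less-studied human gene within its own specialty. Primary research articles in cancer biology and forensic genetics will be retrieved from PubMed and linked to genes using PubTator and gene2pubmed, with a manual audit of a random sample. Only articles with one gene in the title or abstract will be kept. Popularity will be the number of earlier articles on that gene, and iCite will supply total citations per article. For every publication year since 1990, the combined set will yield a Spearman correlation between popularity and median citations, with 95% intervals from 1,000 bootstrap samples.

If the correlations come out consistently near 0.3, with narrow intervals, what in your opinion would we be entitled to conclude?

Let's draw popularity along the bottom and citations up the side, and colour the points by field. Cancer papers tend to be well cited and often concern genes with enormous literatures. Forensic papers are generally cited less and often concern markers with smaller literatures. We could therefore have one cloud at the upper right and another at the lower left, giving a positive correlation even if each cloud is flat or slopes downward. A laboratory changing genes within its specialty moves inside one cloud, so the gap between them is irrelevant to it.

How much could that gap contribute? With completely separated clouds and no trend inside either, Spearman's correlation is roughly 3p(1 − p), where p is the smaller field's share of the points. Reaching 0.3 takes about 11%, and more if they overlap. Cancer will dominate the article count, although taking medians by gene can give sparse forensic markers more weight. If the forensic share stays tiny, the result mostly describes cancer and says almost nothing about forensics. If it is substantial, mixing could explain the whole result. Narrow intervals and agreement across years cannot distinguish these cases, because every resample and year inherits the mixture.

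We also need to ask who studies which genes. Well-funded laboratories and highly cited subfields may favour popular genes, and a laboratory would keep much of its reputation and readership after switching. Such differences could plausibly produce a correlation this modest.

We could conclude that popularity and citations are modestly associated in the combined set, but we could not infer a within-specialty cost, or even its sign. We should analyse each field separately by year, then compare papers from the same laboratory and subfield. The useful estimate is the percentage change in citations for, say, a tenfold drop in popularity, which a rank correlation does not supply.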